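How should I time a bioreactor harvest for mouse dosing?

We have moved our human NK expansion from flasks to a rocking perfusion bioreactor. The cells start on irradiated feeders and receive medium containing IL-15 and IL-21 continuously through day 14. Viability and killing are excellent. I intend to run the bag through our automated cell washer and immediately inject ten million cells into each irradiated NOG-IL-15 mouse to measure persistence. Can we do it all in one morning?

Move that wash forward so that the cells spend their last two to four days without cytokines. Perfusion keeps them highly activated, just as fed flasks do, and the washer removes cytokines without undoing their effect. Injected immediately, such cells can cause weight loss within 24–48 hours, accompanied by human IFN-γ in plasma. With some donors the loss is drastic.

On day 14, wash and reseed at about one million cells per mL in RPMI with 10% serum. Replace the perfusion reservoir too, so that no later feed delivers cytokines. Start with 48 hours, and grow surplus cells to cover losses. Check that CD69 has dropped while viability, CD16, NKp46 and NKG2D are preserved, then wash again and inject. The host's IL-15 takes over, and persistence does not appear to suffer.

The supporting evidence comes from one laboratory, so pilot each donor in irradiated mice. Weigh them beforehand and daily under approved humane endpoints, measure early plasma IFN-γ, and look for human CD45⁺CD56⁺ cells at three weeks. If weight still falls, try four days or another donor.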